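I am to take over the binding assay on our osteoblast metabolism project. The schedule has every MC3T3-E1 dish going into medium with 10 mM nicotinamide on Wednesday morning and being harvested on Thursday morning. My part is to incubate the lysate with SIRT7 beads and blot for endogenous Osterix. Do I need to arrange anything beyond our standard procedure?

How much Osterix SIRT7 beads recover from MC3T3-E1 lysate depends on what the cells received while alive. Untreated cultures yield little, whereas cultures given nicotinamide yield Osterix that the beads capture. With dishes coming straight from plain medium, I would therefore add a pretreatment to avoid overlooking the interaction.

Our schedule, though, already gives every dish a day in nicotinamide before harvest. That is the very step I would have requested, so there is nothing to add. I'll collect the cells on Thursday and run the standard pull-down with its input and tag-only lanes.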